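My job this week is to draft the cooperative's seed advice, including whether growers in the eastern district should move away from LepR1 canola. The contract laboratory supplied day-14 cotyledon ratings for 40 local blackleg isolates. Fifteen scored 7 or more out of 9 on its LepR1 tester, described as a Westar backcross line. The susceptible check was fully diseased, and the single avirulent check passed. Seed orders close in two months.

Any advice to switch depends on those fifteen really being virulent, and this spreadsheet can't tell me that. Westar-derived plants can express LepR1 so weakly that an isolate they rate at 7 or 8 would rate about 3 or 4 against the same gene elsewhere. The passing check is no guarantee, as certain avirulent isolates stay low even on a poor tester. All fifteen could be virulent, or none, and I could end up steering growers off a useful gene.

There is time for another assay, so I'll send the laboratory this request.

1. Rerun the fifteen on a strongly expressing, homozygous, single-gene line such as Topas-LepR1, from verified seed. This is the essential change.
2. Include Topas without the gene for every isolate, and redo any test where it fails to top about 8 by 14 days.
3. Establish the cutoff using several known avirulent isolates, which should land near 2–5, and a virulent one, which should exceed 8.
4. Supply individual ratings for about 32 lesions on eight seedlings at both 10 and 14 days. Flag mixed reactions or early restriction that later gives way, as these suggest weak expression. An earlier reading of the old tester is no substitute.
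5. Count an isolate as virulent when the validated line is almost as diseased as its parent, and as avirulent when it clearly resists while the parent succumbs.

I won't try adjusting the existing numbers. What is known about the size of this effect comes from few isolates, and it supplies no conversion between lines.

Today's draft will say that fifteen isolates are undetermined, with no claim that LepR1 has either failed or held. Once the retest arrives, I'll recalculate the virulent share and weigh it alongside stem canker records from the district's LepR1 crops, because seedling reactions alone don't establish field performance.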